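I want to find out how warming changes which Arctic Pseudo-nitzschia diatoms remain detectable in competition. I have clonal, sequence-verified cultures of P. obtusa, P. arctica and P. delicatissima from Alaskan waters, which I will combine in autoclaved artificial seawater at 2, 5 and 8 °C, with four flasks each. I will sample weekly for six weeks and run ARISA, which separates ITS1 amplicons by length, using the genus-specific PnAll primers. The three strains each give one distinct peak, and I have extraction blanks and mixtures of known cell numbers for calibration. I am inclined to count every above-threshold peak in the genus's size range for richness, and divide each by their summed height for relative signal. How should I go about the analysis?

With three clones in sterile seawater, true richness cannot exceed three. Mixed-template PCR can still generate minor products, and strong peaks can bring shoulders or stutter. Counting everything in the genus's range would turn these into species and add them to the denominator. The single-strain profiles already tell us where real peaks belong, and the known mixtures will show whether extras arise.

Could a real new peak appear over six weeks? At these temperatures we expect at most a few dozen generations, too few for a new ITS1 length variant to be likely to spread through a multicopy array. Mating is also improbable with one clone per species, so fixed size windows should hold.

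Peak height is less straightforward, because strains differ in ribosomal copy number and amplification efficiency. The known mixtures largely address this, although DNA per cell may drift with growth state. Shares are also relative, so a steady strain can drop below threshold simply because another multiplies.

Meanwhile, losing cells die, but their DNA stays in the flask. Suppose a strain starts at a third of the mixture and dies while the others grow tenfold. Without decay, it would still supply about five percent of the template, quite possibly enough for a peak. DNA generally breaks down more slowly in the cold, so a dead strain could stay visible longer at 2 °C than at 8 °C, mimicking exclusion by warming. Neither blanks nor fresh mixtures would reveal that. The direction of this bias is fairly predictable, but its size is uncertain.

We should score only the three validated windows, set detection limits from the blanks and mixtures, and divide each height by the sum of those three before calibrating. We would then compare trajectories across temperatures, treating flasks as the replicates and weeks as repeated measures. The results describe detectable DNA, so before calling any lingering peak survival, we should check for that strain's regrowth in fresh medium.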